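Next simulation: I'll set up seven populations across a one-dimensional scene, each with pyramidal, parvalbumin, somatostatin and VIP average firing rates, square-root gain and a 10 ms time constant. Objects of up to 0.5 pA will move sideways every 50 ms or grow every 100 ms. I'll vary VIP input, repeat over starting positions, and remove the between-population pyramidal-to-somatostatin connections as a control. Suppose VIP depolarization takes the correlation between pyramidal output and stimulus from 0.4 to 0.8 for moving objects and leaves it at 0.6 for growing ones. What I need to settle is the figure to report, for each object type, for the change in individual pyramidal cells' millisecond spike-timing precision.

The model's variables are population-average firing rates, so it contains no individual cells and no spike times. That is adequate for asking how well population output follows a stimulus, but millisecond precision depends on membrane dynamics, thresholds and input fluctuations that have been averaged away. The same rate curve could come from tightly timed or highly irregular individual spike trains. Drawing Poisson spikes from the rates would only return the precision implied by that added assumption.

There is therefore no spike-timing figure to report for either object type, and the unchanged correlation for growing objects does not mean zero change in precision. What can be reported is that VIP depolarization raises the correlation between pyramidal population output and stimulus from 0.4 to 0.8 for moving objects and leaves it at 0.6 for growing ones.

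To measure timing, build a spiking version with the same connectivity, realistic noise and roughly 0.1 ms time steps. Repeat identical stimuli with and without VIP depolarization, then compare each pyramidal cell's across-trial spike jitter for both object types.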